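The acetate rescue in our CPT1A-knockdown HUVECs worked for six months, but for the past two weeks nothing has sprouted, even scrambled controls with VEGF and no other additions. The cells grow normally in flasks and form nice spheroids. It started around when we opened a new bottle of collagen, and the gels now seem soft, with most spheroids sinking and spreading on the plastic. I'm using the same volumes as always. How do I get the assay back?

The new collagen is almost certainly gelling too slowly or weakly, letting spheroids reach the plastic, where they spread instead of sprouting. The quickest way back is to borrow a working bottle while you check these causes, in order:

1. The stock concentration may be lower. Rat tail collagen varies considerably between lots, so the same volumes can give a thinner gel. Compare the two certificates and recalculate to match your old final concentration, usually about 1.5 to 2 mg/mL after adding the spheroid suspension. Check that it is the same product too, since pepsin-treated collagen sets more slowly and softly than acid-extracted collagen.

2. Your usual NaOH volume may no longer neutralise it. Mix the collagen with 10x medium on ice, then add fresh 0.2 M NaOH in small steps to pH 7.2 to 7.4. Confirm with a pH strip, since phenol red is only a rough guide, and record the volume for this lot.

3. The bottle may be damaged. Freezing in transit or against the back of the fridge can spoil gelation, as can prolonged warmth. If it stays soft at the right concentration and pH, ask for a replacement from another lot.

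You can separate these in an afternoon without cells. Make four small gels with your usual methylcellulose mix: the current recipe, corrected concentration, corrected pH, and both corrected. After 30 minutes at 37°C, a good gel should be evenly cloudy and stay put when tilted.

Take the best recipe forward with scrambled spheroids, with and without 25 ng/mL VEGF. Pipette into a prewarmed plate and let it set undisturbed for 30 minutes before adding medium. If some still sink, set a thin collagen layer underneath first. Expect sprouts by 24 hours, and only try fresh VEGF and earlier-passage cells if properly suspended spheroids still fail.

Once it works, reserve several bottles of that lot and rerun all the rescue groups together, because baseline sprouting shifts between lots.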